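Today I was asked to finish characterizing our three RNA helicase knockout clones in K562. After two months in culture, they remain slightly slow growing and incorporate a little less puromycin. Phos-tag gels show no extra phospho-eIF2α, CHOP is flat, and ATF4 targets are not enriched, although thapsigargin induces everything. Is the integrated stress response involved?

I cannot exclude it yet. Adapted cells may keep these markers flat, and thapsigargin validates only large responses. I will measure ATF4 translation by flow cytometry, using red fluorescence controlled by ATF4's upstream open reading frames and GFP from a separate, identical promoter. On each of four days, I will divide every sample's median red/GFP by the parental vehicle median. I will believe activation if the clones repeatedly exceed 1, falling GFP does not explain it, and both ISRIB and helicase re-expression pull them back toward parental values.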